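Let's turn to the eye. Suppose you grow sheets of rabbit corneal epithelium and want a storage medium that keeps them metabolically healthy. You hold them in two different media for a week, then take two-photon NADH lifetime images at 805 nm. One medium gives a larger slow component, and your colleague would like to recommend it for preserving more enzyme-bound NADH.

Before agreeing, ask what else glows. These cells are packed with keratin, whose blue emission lasts about 1.5 nanoseconds and comes from the same pixels as mitochondria. A beautiful biexponential fit will count it as bound NADH.

Your strongest remedy is the laser dial. Keratin interference takes off around 780 nanometers, so come down to 720–750 and collect near 460.

Then test it. Scan from 725 to 810 with NADH, keratin, a blend, your sheets and keratin-free cells. Do the sheets head toward 1.5 nanoseconds while the other cells don't? That suggests keratin, so work below the bend.

Now compare mean lifetimes, weighting each fitted lifetime by its share of the amplitude. Keratin hasn't vanished, so your free-to-bound ratio is only apparent. Blot to see whether storage changed keratin levels and, if possible, silence keratin 5 or 14 against a non-targeting control. Neither yields a correction factor.

Our knowledge here rests mostly on solutions and monolayers, which is why you run that scan on corneal sheets yourself.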